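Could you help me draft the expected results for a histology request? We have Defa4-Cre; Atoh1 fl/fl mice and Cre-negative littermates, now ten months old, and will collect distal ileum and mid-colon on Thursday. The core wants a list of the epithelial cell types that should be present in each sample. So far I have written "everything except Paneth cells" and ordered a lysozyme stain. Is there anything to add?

Change the ileal prediction. At ten months, expect mostly enterocytes, with Paneth, goblet and enteroendocrine cells depleted or absent. The colon should retain colonocytes, goblet, enteroendocrine and tuft cells, and lack Paneth cells as it normally does.

Your wording suits mice of about two months. However, goblet and enteroendocrine cells also require Atoh1, and as this cross ages, the loss extends to them while staying within the small intestine.

1. Order MUC2, chromogranin A and DCLK1 alongside lysozyme.
2. Use each animal's colon as the positive control for those three additions, and littermate ileum for lysozyme.
3. Count positive cells per crypt-villus unit against the littermates. Report ileal tuft cells separately, since they can develop without Atoh1.
4. Add young mutants with their own controls to bracket when the loss spreads.

The evidence for this progression is limited and comes from mice that also overexpressed TNF, so let your counts settle its extent. If they confirm it, describe these animals as a model of small intestinal secretory cell loss.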